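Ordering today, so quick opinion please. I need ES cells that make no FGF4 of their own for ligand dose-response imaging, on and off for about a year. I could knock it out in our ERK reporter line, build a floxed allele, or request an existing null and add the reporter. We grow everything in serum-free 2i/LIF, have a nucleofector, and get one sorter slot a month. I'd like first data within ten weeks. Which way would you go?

I'd knock it out in your ERK reporter line. You keep a reporter you already trust, gain a matched parental control, and should have first data in about eight weeks. Fgf4 nulls can slow severely in long-term serum-free 2i/LIF, so keep them on fibronectin in 2i/LIF plus 10% FBS from cloning onwards. Lines may differ, so track doublings against the parent.

Order Cas9 protein, two or three synthetic guides, genotyping primers, recombinant FGF4, heparin, ES-grade FBS and fibronectin. Choose guide pairs that delete a substantial part of the coding sequence, such as coding exon 1, so you can screen by PCR.

- In week one or two, nucleofect about 200,000 cells with roughly 60 pmol Cas9 and 120 pmol total guide, then check the pool for the deletion three days later.
- Plate 500 to 2,000 cells per 10 cm dish and pick 48 colonies a week or so later. That avoids waiting for the sorter.
- In weeks four to six, screen for the deletion and loss of the wild-type allele, then sequence. Keep three clones with parental levels of reporter.
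- In weeks seven and eight, freeze plenty of vials, check mycoplasma and chromosome counts, and run a pilot. After serum and inhibitor withdrawal, nulls should show little ERK activity until you add FGF4.

Remove serum at least a day before experiments, since its signals can mask the FGF4 response, and give the parental control the same serum history. For imaging, wash out the MEK inhibitor and leave out LIF, which also activates ERK. Keep those intervals fixed, and start with 0 to 100 ng/ml FGF4 in 1 µg/ml heparin, plus a MEK inhibitor well to define baseline. Thaw afresh for each block of experiments, because prolonged 2i culture can erode imprints and karyotype.

Requesting a null is better if it already carries a suitable reporter or a neighbouring lab can hand it over. Otherwise, paperwork and reporter integration could eat your ten weeks, though an email today is a cheap backup. I'd only build the floxed allele if you need acute deletion or strictly serum-free stocks, as it is likely to take several months.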